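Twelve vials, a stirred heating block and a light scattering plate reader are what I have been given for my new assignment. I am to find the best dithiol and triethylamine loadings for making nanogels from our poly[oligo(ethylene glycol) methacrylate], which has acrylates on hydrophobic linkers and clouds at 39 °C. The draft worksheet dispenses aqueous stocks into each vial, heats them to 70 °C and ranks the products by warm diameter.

I could fill that worksheet with respectable diameters without making one nanogel. The polymer aggregates when hot whether or not it crosslinks, and collapse from water seems to leave small reagents outside. Every vial would share that weakness, so I must change the preparation before comparing loadings.

Each condition gets its own tetrahydrofuran premix containing polymer at 0.5 mg/mL, dithiol and catalytic amine. I will centre the series on 0.5 mol of dithiol per mole of acrylate. As soon as a premix is ready, I will drip 1 mL into 3 mL of rapidly stirred, salt-free water at 70 °C. That should carry the reagents into the particles as they form. The vials will stay hot for two hours, vented in the hood while the solvent leaves.

The ranking changes too. I will read size and intensity warm, at 20 °C and rewarmed, keeping only samples that swell and shrink back. Wells that fade to background have failed. Support for this route is limited to one polymer, so I will reserve a vial for an all-water control.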